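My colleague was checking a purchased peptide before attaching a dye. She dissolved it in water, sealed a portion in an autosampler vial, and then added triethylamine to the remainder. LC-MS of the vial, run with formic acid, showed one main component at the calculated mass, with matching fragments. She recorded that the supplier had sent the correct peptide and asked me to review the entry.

Her conclusion stands. Extra care is needed when a peptide meets a trialkylamine before analysis, since even fresh or distilled reagent can contain aldehyde that modifies the N-terminus. Trimethylamine, triethylamine and tripropylamine can add 12, 26 and 40 Da respectively, and pretreating them with a primary amine suppresses this. However, she sealed her analytical portion before adding the base, so the measured peptide was never exposed. Comparing its mass and fragments with the unmodified values was the correct check, and I would sign the entry as written.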